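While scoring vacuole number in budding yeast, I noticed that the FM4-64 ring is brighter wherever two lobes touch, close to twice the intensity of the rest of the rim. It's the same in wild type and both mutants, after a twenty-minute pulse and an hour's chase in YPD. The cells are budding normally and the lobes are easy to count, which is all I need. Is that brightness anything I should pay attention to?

No, that's just what you'd expect. Where two lobes touch, two stained membranes lie closer together than the microscope can resolve, so their signals add to give about twice the brightness of a single rim. Seeing it equally in wild type and both mutants fits that simple geometry.

Carry on counting as you are. The bright line is even a handy marker of the boundary between tightly packed lobes.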